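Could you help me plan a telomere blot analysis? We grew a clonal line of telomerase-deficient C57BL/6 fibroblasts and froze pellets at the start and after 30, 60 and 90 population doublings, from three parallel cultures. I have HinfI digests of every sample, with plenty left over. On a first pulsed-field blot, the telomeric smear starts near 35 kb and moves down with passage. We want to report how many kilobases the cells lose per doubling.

Use the ordinary mean terminal restriction fragment (TRF) lengths and take their slope against population doublings.

Mouse HinfI fragments include roughly 10 kb of subtelomeric DNA, which must be removed when you need absolute repeat lengths, as in a comparison with human cells. You want a kilobase difference within one line cut with one enzyme. Every time point carries the same extra DNA, so it cancels from the slope.

1. Check that the starting DNA was intact and that digestion was complete. Quantify the digests fluorometrically and load equal amounts.

2. Run all time points from each culture on the same pulsed-field gel, with markers that bracket the smears. If late samples extend toward 5 kb, also run them on a constant-field 0.7% gel, since pulsed-field analysis can miss smaller fragments.

3. Denature the DNA, hybridize it with a telomeric probe and collect an unsaturated image.

4. Divide each lane into narrow slices, subtract background and use the markers to assign each slice a length. Apply the same rules to every lane.

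5. Calculate the mean as M = ΣODᵢ/Σ(ODᵢ/Lᵢ), where ODᵢ is the intensity of the slice at length Lᵢ.

6. Plot M against doublings for each culture. If the decline is reasonably straight, fit a line and take the negative of its slope as the loss per doubling. If it bends, give rates for the separate intervals.

7. Report the average rate and its spread across the three cultures, together with the individual lengths labeled as mean TRFs.

That rate answers your question as it stands, with no subtelomeric correction.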